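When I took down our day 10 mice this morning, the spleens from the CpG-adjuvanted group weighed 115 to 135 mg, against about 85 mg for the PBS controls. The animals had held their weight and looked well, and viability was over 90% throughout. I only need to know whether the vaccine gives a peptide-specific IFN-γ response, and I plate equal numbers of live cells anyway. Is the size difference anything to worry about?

No, that's the expected effect of CpG, and you can carry on as planned. TLR9 stimulation drives B cell proliferation, myeloid expansion and extramedullary hematopoiesis, so a spleen about one and a half times the control weight at day 10 is unremarkable. With steady body weights, healthy animals and viability above 90%, nothing here suggests a problem.

Plating equal numbers of live cells takes care of the size difference. The mix of cells can still shift, with T cells making up a somewhat smaller share of a CpG spleen, but that would slightly understate the response per million cells and is unlikely to change a yes or no answer.

A few things will make the result easy to read:

- Run no-peptide wells for every mouse, with the same DMSO concentration as the peptide wells. CpG can raise background IFN-γ a little, so compare each animal with its own baseline.
- Count only nucleated cells. These spleens can carry extra red cells, so check that lysis worked if the pellet still looks red.
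- For an ELISPOT, 250,000 cells per well in triplicate, with peptide at 2 to 5 µg/mL for 18 to 20 hours, is a good starting point. A second density of 100,000 helps if strong responders might saturate the wells.
- Include ConA or anti-CD3 for each mouse, so that a negative peptide result is interpretable.

Set your positivity rule before reading the plate. A reasonable one is at least twice the mouse's own background and at least ten spots per well above it. If the vaccinated mice clear that and the PBS mice don't, you have your peptide-specific response.

Keep the spleen weights and total cell yields in your notes. They let you express the response per spleen later, should anyone ask whether the enlargement diluted it.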